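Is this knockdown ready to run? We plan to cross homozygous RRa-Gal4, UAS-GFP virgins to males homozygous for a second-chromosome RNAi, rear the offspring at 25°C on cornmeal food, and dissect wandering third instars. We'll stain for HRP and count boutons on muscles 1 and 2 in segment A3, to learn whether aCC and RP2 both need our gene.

Best answer: Not quite. You're taking the tool's reach from its reputation. When a tool skips one subtype, those cells carry on normally and seem not to need whatever you removed. Uneven reach also misleads people tracing mouse cortex: small injections miss the earliest-born neurons, and classifying everything unlabelled as the other cell type can reverse the apparent birth order.

Your vulnerable subtype is RP2. All your larvae will inherit one driver-GFP chromosome, and in third instars one copy can show essentially only aCC, on muscle 1. Two copies add RP2, on muscles 2, 9 and 10. Expression is probably just too weak with one, so normal counts on muscle 2 could wrongly clear your gene.

Treat the present cross as informative about aCC only. For RP2, use double balancers to build a stock homozygous for both RNAi and driver, then cross it to the homozygous driver. Give controls two copies too. Labs' results are mixed, so first stain a pilot batch for GFP and HRP and record how often each muscle has labelled terminals. Then confirm knockdown in each neuron separately.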